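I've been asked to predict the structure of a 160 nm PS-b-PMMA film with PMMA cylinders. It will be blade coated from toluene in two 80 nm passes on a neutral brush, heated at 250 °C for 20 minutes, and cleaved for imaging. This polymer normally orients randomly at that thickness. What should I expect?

The obvious worry is that the substrate will attract one block and flatten the cylinders, but the brush is neutral.

What catches my eye is that the material arrives in instalments. When something organises locally faster than it mixes across a join, each portion can settle on a structure alone, and that structure then hinders mixing. My coats will probably do this, forming domains as two thin films before their boundary heals. If I predict from total thickness, I'll write "random" and dismiss a film that could be well aligned.

Two coats needn't order like one of equal thickness, so I should ask how each orders and how they join. For PMMA cylinders under these conditions, I expect vertical order throughout, apparently because upright cylinders in each layer register and fuse. I'll confirm that the thicknesses add, anneal single 80 nm and 160 nm coats alongside, and compare cross-sections to see whether the cylinders really span the film.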